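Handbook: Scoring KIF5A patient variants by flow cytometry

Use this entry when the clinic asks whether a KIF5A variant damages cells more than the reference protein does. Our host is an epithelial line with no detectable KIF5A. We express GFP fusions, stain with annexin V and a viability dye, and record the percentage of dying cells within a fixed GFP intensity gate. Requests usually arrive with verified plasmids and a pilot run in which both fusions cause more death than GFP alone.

1. Blot the host for the paralogs KIF5B and KIF5C. A line without KIF5A can still be rich in related motors. Added wild type may then raise total activity to a toxic level and conceal a variant's own toxicity. Gating on equal GFP cannot correct this, because it matches only the added protein. Skip knockdown if no relevant paralog is appreciably expressed.

2. Titrate siRNA against the abundant paralog, usually KIF5B. Cells given GFP alone must stay healthy, since they will be short of both motors and will serve as your baseline.

3. Set up six conditions: GFP alone, wild type and variant, each with control siRNA and with paralog siRNA. This is the essential step, as it shows whose toxicity depends on the paralog.

4. Give siRNA 24 hours before the plasmids, so that depletion is under way when KIF5A appears.

5. Harvest floating and attached cells together to avoid losing the dying ones. Stain them and apply the same gate throughout. Blot parallel wells to confirm depletion at harvest and matched expression.

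6. Divide each dying percentage by that of GFP alone with the same siRNA, which accounts for the knockdown's own effect. Test the construct-by-siRNA interaction with independent experiments as the replicates.

7. Read the pattern. Wild type returning to baseline while the variant stays toxic supports a toxic gain of function, because an inactive variant should resemble GFP alone. If both stay toxic, check knockdown and titrate expression. Never report "benign" from equal death with the paralog present.

8. Repeat with a second siRNA to check specificity. Support for paralog masking is narrow and its mechanism is unproven, so also compare patient cells with corrected controls and test whether lowering the variant rescues them.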